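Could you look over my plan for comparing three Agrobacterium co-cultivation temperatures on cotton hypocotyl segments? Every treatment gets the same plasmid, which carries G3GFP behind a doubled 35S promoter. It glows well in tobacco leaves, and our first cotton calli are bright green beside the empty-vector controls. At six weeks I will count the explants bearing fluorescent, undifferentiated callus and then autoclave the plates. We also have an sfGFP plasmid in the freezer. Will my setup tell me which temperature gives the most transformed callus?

Yes, go ahead with the plasmid you have. The choice among green variants becomes a concern when cotton must stay fluorescent as it differentiates. G3GFP can turn pale in somatic embryos, where sfGFP and Clover remain bright under the same promoter. Your experiment ends at undifferentiated callus, where G3GFP is strong, so switching would gain you nothing.

1. Assign explants randomly to temperatures, spreading each seedling batch across all three. Use several plates per temperature and repeat on separate days.
2. Keep bacterial density, co-cultivation time and selection the same.
3. At six weeks, photograph everything at one exposure and gain. Set the positive threshold using empty-vector callus of the same age.
4. Score the plates with their labels hidden. For each, divide the number of explants bearing fluorescent callus by the number inoculated.
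5. Compare temperatures with plates as replicates and days as blocks.

Report the outcome as the frequency of fluorescent callus formation. You have already seen your reporter working in the very tissue you will score, which is the validation this question needs.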